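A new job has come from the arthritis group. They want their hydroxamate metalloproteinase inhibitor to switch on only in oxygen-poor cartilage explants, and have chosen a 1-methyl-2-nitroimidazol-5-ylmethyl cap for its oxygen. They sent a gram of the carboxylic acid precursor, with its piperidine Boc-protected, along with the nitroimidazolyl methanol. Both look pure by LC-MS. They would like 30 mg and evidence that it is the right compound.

My instinct is to turn the alcohol into its alkoxyamine and couple that, which fixes the connectivity. But this particular alkoxyamine is unstable, whatever enzyme the drug targets, and I have no grounds to think that working quickly would save it. The cap must go onto a finished hydroxamic acid.

I will give the acid an hour with 1.5 equivalents of CDI in dry THF, then 18 hours with 2 equivalents of hydroxylamine hydrochloride. Meanwhile I will convert the alcohol to its chloride, treating that as a potent alkylator.

The Boc stays on so that the piperidine cannot compete. I will deprotonate with NaH in dry DMF (−5 °C, 20 minutes), add the chloride, and leave it 18 hours at room temperature, using 1.0–1.1 equivalents of each. The runaway hazard means a small batch and no heating. I hope for 70–85%, but that figure belongs to a cinnamic substrate, so mine needs a pilot.

After TFA and triisopropylsilane deprotection and HPLC, I want an oxygen-bound methylene in the carbon spectrum, no ferric chloride color and no free inhibitor. Mass alone cannot exclude the N-alkyl isomer.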